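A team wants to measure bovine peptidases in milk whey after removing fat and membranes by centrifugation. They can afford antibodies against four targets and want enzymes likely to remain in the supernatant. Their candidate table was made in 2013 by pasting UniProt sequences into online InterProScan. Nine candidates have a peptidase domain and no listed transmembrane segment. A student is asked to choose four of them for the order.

**1. Can this table justify the order?**

No. Around 2013, the service could silently omit helices for exact UniProt matches, reportedly because of licensing. Some candidates might be discarded with the membranes.

**2. What should happen before choosing?**

Mark all nine undetermined and run TMHMM and SignalP directly. Favor complete proteins with a signal peptide and no anchor.

**3. Would resubmitting to InterProScan do?**

It would only if the predictors actually ran. Disable precalculated lookup, or conservatively change one residue in a copy, avoiding termini, hydrophobic stretches and catalytic motifs. Renaming leaves the sequence recognizable.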